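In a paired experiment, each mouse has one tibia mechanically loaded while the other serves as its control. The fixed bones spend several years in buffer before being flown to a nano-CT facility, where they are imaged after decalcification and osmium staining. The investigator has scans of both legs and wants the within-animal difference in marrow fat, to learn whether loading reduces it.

A quick subtraction could mistake spilled marrow for a loading response, or cancel a real response. To see why, note that osmium reports only the fat that remains:

Measured fat = stained voxel count × voxel volume = original fat − lost fat.

For loaded minus control legs, it follows that:

Measured difference = true difference − loaded leg's loss + control leg's loss.

Pairing cannot remove these losses, because one leg's proximal cortex may rupture while its partner's holds. Dividing by cavity volume also fails, since the vacated space still counts. Distal marrow generally stays put, so its staining says nothing about either loss.

With no established correction, we must select bones that have kept their marrow. Before contouring, examine coded cross-sections for a breached wall with missing or extruded marrow. Calculate proximal and total differences only from pairs with two intact cortices. Compare ruptured and intact bones by region within sex and loading condition, retaining undamaged distal regions if they agree. Report the number of pairs for each region.

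Storage and flight remain unproven causes, so classification must rest on the images.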